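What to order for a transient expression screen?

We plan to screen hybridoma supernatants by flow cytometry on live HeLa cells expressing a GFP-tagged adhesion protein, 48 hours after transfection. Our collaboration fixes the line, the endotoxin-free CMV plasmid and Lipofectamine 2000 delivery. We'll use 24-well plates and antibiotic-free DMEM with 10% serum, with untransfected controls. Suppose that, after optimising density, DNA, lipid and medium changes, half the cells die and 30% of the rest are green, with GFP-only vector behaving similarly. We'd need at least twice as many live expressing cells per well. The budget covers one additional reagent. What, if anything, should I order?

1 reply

Start with the bookkeeping. Of every 100 cells, you finish with 50 dead, 35 alive but dark and 15 alive and green, and you need 30. The extra ones must come from the dark or the dead. The dead are unlikely to be a random sample, because cells that take up the most lipoplex get both the most plasmid and the most injury. Many of your missing expressers are probably going out with the aspirated medium.

Could the adhesion protein be detaching or poisoning them? GFP alone behaves the same, so that is unlikely to be the main cause. Endotoxin and antibiotics are already excluded, and you have optimised dose and exposure. An expression booster such as butyrate might brighten some dark cells, but it adds stress, and you would need to convert over 40% of them without further losses.

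That leaves the response to delivery itself. HeLa cells can sense cytosolic DNA, and that signalling, together with cationic lipid stress, can drive apoptosis. A STING or TBK1 inhibitor might help, but it stakes your only purchase on one unconfirmed trigger. Blocking caspases covers several triggers where they converge. It will not repair direct membrane damage or guarantee long-term growth, but you only need intact cells displaying antigen at 48 hours. If rescued cells were just 30% green, doubling would require saving all of them. At 60% green, saving half would do.

I would order the pan-caspase inhibitor Q-VD-OPh, which is more stable and generally less toxic than Z-VAD-FMK. Use about 20 µM from transfection until harvest, replacing it at medium changes. I think an improvement is likely, and a full doubling somewhat better than even odds. Before using precious supernatants, run one plate against DMSO and compare absolute numbers of green, viability-dye-negative cells per well, pooling floating and attached cells. The percentage green alone could hide a worthwhile rescue, since dark cells may be saved too.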